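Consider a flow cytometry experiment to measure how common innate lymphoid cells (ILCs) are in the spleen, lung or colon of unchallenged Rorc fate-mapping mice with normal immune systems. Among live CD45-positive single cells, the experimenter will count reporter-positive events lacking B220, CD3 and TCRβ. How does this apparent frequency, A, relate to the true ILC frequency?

Both ILCs and the far more numerous T cells carry the label. If their frequencies are I and T, and a proportion p of T cells escapes exclusion, then A = I + pT. Even a small p matters, and pT can reach roughly 40–80% of A.

Why do they escape? My guess is that activation lowers their surface receptor, though faint staining or gate placement could equally explain it.

The escapees are CD5-positive, so measure the gate's CD5-positive fraction, f. Assuming these are all T cells and the remainder ILCs, pT = fA. Report I = A(1 − f) for each sample.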